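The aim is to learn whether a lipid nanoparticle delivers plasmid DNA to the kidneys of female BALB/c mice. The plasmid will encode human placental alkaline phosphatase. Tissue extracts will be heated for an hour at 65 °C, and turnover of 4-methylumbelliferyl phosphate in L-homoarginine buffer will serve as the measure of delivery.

Activity that survives heat and inhibitor will not automatically count as delivery, because kidney from male C57BL/6 mice reads high in this assay without any reporter. The same effect is unproven in BALB/c females, so we will first compare kidney with liver and buffer in about three untreated animals. Equally low slopes will permit ordinary analysis. Vehicle kidneys will accompany treated kidneys in every run. If those controls read high, we will claim renal delivery only where treated kidneys exceed them and tissue staining or reporter mRNA supports the claim.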